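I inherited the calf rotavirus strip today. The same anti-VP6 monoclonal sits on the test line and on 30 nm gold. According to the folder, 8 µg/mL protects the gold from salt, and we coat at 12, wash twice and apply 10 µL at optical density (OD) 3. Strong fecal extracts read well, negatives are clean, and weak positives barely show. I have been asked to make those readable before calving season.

The natural first move is to double the conjugate. But my detector reaches VP6 well before the capture antibody does, and both want the same epitope. More gold, or more antibody on it, might send labeled virus straight past the line. Neither washing nor the many copies of VP6 rules that out.

I need settings on both sides of ours. I'll coat OD 1 gold at 4, 8, 12 and 16 µg/mL, covering 0.5–2 times the stabilizing minimum, then block, wash and check the spectra for aggregation. Each batch gets tested at OD 0.5, 1, 2, 4, 6 and 8, always in 10 µL. Duplicates of a weak extract, a strong extract and a negative come to 144 strips.

I'll keep the stable condition with the darkest weak-positive line and clean negatives, going further if it lands at an extreme.

I can't borrow the answer, since experience elsewhere is mixed. Some strips peak around OD 0.5, and others gain until background intervenes at 4–6. Replicate dilution series of the old and new recipes will tell me whether detection really improved.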